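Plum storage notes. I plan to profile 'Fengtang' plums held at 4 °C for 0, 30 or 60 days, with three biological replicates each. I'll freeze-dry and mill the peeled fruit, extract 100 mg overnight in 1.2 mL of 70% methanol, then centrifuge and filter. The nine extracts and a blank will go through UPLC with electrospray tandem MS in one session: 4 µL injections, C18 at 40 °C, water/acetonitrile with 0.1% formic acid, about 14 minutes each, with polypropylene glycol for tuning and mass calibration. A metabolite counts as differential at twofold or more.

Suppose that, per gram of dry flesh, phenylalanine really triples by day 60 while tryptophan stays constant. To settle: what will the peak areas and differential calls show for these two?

I first want to know how much material reaches the instrument. With 100 mg in 1.2 mL, each injection represents about 0.33 mg of dry flesh. If these amino acids are at roughly tens to a hundred micrograms per gram, I am injecting a few to a few tens of nanograms. That is easily detected, and far below the limits of extraction solubility or column capacity. Drying before weighing also puts the measurement on the same basis as the supposed change.

Could drift alter the calls? Ten runs of 14 minutes take under two and a half hours. I would roughly expect retention shifts of seconds and response changes of several percent, perhaps 10–20%. Pulling a threefold rise below twofold requires a one-third loss of relative response, while a false tryptophan call requires a doubling or halving. Neither is likely in so short a session. Polypropylene glycol calibration does not correct response drift, but mixing the injection order keeps it from tracking storage time.

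I also wonder about a compressed electrospray response. Sugars could contribute around 200 µg per injection, far more than either analyte, but they leave C18 near the void, ahead of phenylalanine and well ahead of tryptophan. Any remaining suppression should be broadly similar among these extracts. Phenylalanine could approach the upper linear range of a sensitive instrument, but the compression would again have to remove a third of the ratio. Mild curvature would not do that, and a diluted day-60 extract would readily check it.

I expect phenylalanine's day-60 peak area to be about three times its day-0 area, perhaps slightly less, giving a log2 fold change near 1.6 and a differential call. Tryptophan should stay near a ratio of one and not be called. The supposition does not determine phenylalanine's day-30 value.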